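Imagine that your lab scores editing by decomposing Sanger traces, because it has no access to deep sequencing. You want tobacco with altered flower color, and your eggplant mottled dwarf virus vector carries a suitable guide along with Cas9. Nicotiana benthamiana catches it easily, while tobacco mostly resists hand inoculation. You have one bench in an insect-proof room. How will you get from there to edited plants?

You will graft, and tobacco goes underneath. Let the N. benthamiana scion heal for a week, then inoculate it. You might expect tobacco to do better on top, importing virus as a growing sink, but rootstocks give around three times the editing, probably because infection spreads further. That rests on little evidence, and your traces can check it.

Whichever instrument reads the leaf, expect the fraction of edited plants to be about half its estimate, since infected cells seem to regenerate poorly. If the trace says 50%, plan on one shoot in four.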